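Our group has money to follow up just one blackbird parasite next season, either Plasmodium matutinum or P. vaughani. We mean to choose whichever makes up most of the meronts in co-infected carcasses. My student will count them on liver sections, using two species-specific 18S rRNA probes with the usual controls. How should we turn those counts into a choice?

The larger count could pick the wrong parasite. In these co-infections, both probes combined can miss meronts that a genus probe reveals. The reason is still uncertain.

Run genus, matutinum, vaughani and genus probes on consecutive sections of each liver. Across matching regions with ample meronts, compare the species sum A + B with the genus average G. Agreement permits ordinary percentages. For consistent shortfalls, I would start by reporting 1 − (A + B)/G unassigned, matutinum at A/G to 1 − B/G, and vaughani at B/G to 1 − A/G. This presumes essentially complete genus detection, and its practical performance is unconfirmed. Choose a species whose minimum clearly exceeds half in most birds. Otherwise, choose on other grounds.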